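Can a measurement manufacture what it finds? When splicing of the plant messenger RNA bZIP60 is judged by PCR product length, wholly unspliced template can yield a little product of the spliced size, probably because hairpins disturb copying.

Similarly, warming a membrane protein in harsh detergent before electrophoresis can drive most of it into an aggregate. This passes for a natural, sugar-bearing form, while the true monomer looks minor. Each procedure creates a species that is then credited to the organism.

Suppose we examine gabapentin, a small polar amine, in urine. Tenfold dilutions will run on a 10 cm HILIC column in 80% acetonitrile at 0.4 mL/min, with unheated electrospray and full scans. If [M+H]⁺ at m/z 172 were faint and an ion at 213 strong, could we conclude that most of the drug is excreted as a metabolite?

Electrospray stands between sample and reading, just as copying and heating do. The faint ion corresponds to the monomer, and the strong one, heavier by one acetonitrile, may be made in the source. We would then underestimate the drug and invent a metabolite.

Tranexamic acid behaves this way: more nebulizing gas and faster flow can erase [M+H]⁺ in favour of the adduct. For gabapentin, test the suspicion by running pure standard identically and varying both flows. Finding 213 there would remove the case for metabolism. If it still dominates with strong drying, this artifact, unlike the others, is useful. Try it as the quantifying precursor, with a skeletal fragment and a labelled standard's adduct.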